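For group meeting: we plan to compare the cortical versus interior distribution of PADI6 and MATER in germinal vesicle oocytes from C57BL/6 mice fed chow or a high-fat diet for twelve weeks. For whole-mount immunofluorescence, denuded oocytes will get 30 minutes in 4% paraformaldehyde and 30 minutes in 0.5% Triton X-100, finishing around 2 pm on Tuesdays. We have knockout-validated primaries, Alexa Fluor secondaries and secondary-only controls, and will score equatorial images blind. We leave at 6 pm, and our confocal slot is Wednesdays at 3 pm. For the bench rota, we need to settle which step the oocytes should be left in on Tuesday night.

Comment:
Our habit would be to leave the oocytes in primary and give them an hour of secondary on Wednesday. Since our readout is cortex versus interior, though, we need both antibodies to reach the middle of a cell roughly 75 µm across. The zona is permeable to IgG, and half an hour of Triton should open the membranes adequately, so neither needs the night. But is waiting itself harmless to a briefly fixed oocyte? We can't assume so, and a change in the staining pattern of the genuine antigen would pass all our specificity controls. Nor need it affect both diets equally.

Logic takes us only that far. What the sparse experimental evidence on PADI6 and MATER indicates is that a night spent in primary, or even in buffer beforehand, can produce an artificial cortical ring. Prompt, short staining tends to give signal throughout the cytoplasm, and a pause after the primary preserves it. Not every lab finds the same, and the mechanism is unsettled, so this is a risk for us to check.

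We'll therefore block briefly, give primary from 2:15 to 3:15 at room temperature, and leave the washed oocytes in buffer at 4 °C on Tuesday night. Wednesday morning leaves ample time for an hour of secondary and mounting. We'll trust cortical enrichment only if it also appears in sections, where the interior is directly exposed.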